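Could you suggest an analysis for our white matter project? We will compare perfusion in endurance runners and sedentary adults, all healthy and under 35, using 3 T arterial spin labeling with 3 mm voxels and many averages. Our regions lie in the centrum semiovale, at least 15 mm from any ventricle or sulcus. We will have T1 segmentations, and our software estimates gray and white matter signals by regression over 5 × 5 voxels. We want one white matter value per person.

Your existing regression suits this job. It needs an extra term when the kernel includes cerebrospinal fluid (CSF), as it does along the cortex or around the choroid plexus. In those places, a model containing only gray and white matter attributes signal in fluid spaces to tissue.

Your kernel reaches about 7.5 mm to each side of its center, and your regions are at least 15 mm from ventricles and sulci. The CSF fraction will be close to zero throughout. There is essentially no fluid signal to misassign, and a coefficient for it would be unstable.

Register the gray and white matter fractions to the perfusion images. In each kernel, solve ΔM = pGM·mGM + pWM·mWM by least squares, where ΔM is the difference signal, p gives the fractions and m gives the tissue signals. Convert mWM to perfusion with white matter parameters. Keep your many averages, since white matter signal is weak and arrives late. Then take each person's regional mean and compare the groups using this two-tissue result.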